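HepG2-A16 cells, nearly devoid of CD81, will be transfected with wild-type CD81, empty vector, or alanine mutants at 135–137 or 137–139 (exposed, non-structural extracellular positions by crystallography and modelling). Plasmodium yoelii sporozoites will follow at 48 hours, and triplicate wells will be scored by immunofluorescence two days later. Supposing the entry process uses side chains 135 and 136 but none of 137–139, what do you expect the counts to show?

I start with what gets counted, which is parasite antigen in liver-stage forms that have grown for two days. P. yoelii needs host CD81 to enter these cells within a productive vacuole, so the count should follow the number of cells displaying functional CD81. If no construct worked, every well would resemble empty vector.

Could something else give that signal? Sporozoites can traverse cells or stick to the monolayer without CD81, and an occasional one may develop in a nucleus. By two days, though, leftover sporozoites look quite different from enlarged liver forms, and intranuclear forms should be rare. I expect only a small background, which the empty vector measures.

What could hide the signal? A mutant that misfolded or never reached the surface would give low counts whatever its side chains normally do. To mimic a loss of entry function, it would need a substantial drop in correctly folded surface protein. These positions are exposed and non-structural, alanine is a mild replacement, and the disulfide cysteines and transmembrane segments are untouched, so I think that is unlikely. Staining unpermeabilised cells with a conformation-sensitive CD81 antibody would confirm it, but I see no reason to change the prediction.

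That leaves the overlap between the mutants. Both change residue 137, which is dispensable under your supposition. Only the 135–137 mutant removes the two side chains that entry uses, while the 137–139 mutant keeps both.

I therefore expect plentiful liver-stage forms with wild-type CD81 and roughly the same number with the 137–139 mutant. The 135–137 mutant should give markedly fewer, probably approaching the near-zero count with empty vector. That pattern would locate the requirement at 135 and/or 136, with single substitutions needed to show that each contributes.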